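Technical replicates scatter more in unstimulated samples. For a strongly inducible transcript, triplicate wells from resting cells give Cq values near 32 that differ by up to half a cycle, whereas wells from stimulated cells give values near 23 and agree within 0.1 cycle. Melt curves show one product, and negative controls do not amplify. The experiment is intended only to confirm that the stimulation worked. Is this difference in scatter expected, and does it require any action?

Yes, the difference is expected, and it requires no action. At a Cq near 32, a well typically contains only tens to a few hundred template molecules, so random sampling contributes noticeably to the scatter. At Cq 23 there is roughly 500 times more template, and that contribution becomes negligible.

The nine-cycle shift dwarfs a half-cycle spread. Provided that your reference gene is similar between conditions, the stimulation clearly worked, and the single melt product and clean negative controls support that reading. Average all three wells and report the induction as several hundredfold, since the resting value limits its precision.

If a later experiment needs an accurate baseline, two changes would help:

- Use about four times more cDNA per well, which should bring the Cq near 30 and roughly halve the sampling noise. Keep undiluted reverse transcription mix to about a tenth of the reaction volume to avoid inhibition.
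- Run five or six wells for the resting samples if you cannot increase the input.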